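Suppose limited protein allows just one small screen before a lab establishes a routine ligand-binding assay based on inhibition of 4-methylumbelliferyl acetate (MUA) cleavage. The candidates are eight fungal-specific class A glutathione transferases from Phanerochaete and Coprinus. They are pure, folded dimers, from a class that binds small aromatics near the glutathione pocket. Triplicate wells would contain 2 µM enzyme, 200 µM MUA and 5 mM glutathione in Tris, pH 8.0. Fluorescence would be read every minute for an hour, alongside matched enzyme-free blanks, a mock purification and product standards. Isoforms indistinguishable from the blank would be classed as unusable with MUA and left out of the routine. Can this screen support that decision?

The screen registers free methylumbelliferone, however it is produced, and discards any isoform that adds too little to the blank. Contaminating esterases are reasonably covered by the mock purification, misfolding by the stated protein quality, and detector nonlinearity by the standards. The greater concern is whether a usable enzyme could look inactive.

MUA is an activated ester, and at pH 8 roughly a tenth or more of the glutathione is thiolate, which attacks such esters unaided. At 5 mM, this could consume a substantial share of the substrate within the hour. Matched blanks subtract the average background, but not its noise or the substrate loss. An enzyme turning over once every ten minutes would contribute only 0.2 µM product per minute, which could be lost against that background yet be readily measurable against a quieter one.

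Glutathione may also act on the protein. These enzymes bind aromatics near its pocket, so a high concentration could hinder MUA binding in some isoforms, while others may need it as a cosubstrate. An inhibited isoform and an inactive one would give the same trace, and none of the controls separates them. Simply omitting glutathione would risk losing the isoforms that depend on it.

A negative would therefore show only that an isoform is unusable at 5 mM glutathione. Since the routine could use another concentration, and there will be no second screen, that is too narrow a basis for exclusion.

I would support the screen with one change that costs no extra protein. Start the same wells without glutathione, add it to about 0.2 mM after twenty minutes, and raise it to 5 mM after forty, treating blanks and mock identically. Compare slopes within each stage, and exclude only isoforms that match the blank in all three.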